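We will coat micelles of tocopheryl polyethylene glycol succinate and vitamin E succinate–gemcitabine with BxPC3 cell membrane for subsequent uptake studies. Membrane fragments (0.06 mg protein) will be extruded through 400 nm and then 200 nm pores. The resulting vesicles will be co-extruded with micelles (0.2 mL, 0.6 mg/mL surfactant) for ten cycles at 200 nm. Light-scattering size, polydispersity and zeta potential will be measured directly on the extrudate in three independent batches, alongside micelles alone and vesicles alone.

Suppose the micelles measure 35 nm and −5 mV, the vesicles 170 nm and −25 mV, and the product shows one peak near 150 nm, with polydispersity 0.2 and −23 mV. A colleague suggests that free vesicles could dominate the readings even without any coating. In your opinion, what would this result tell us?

Imagine being one of your micelles. You are 35 nm across and wrapped in hydrated PEG, and you meet a closed vesicle to which you have little attraction. Moments later you enter a 200 nm pore, which you pass through easily. The vesicle, already sized through that pore, mostly just deforms. If it briefly opens you may be trapped inside, but the vesicles enclose very little of the total liquid, so ten passes could well leave you outside.

While you wait for measurement, your surfactant exchanges with the solution and inserts into nearby membranes. There is 0.12 mg of it against very roughly 0.06 mg of membrane lipid, enough to remodel the bilayers. Surviving 150 nm particles would argue against wholesale dissolution, but they could be vesicles that have absorbed surfactant and prodrug without acquiring a core.

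In the cuvette, you are then outshone. As a rough estimate, a vesicle scatters several to twenty times more light per unit mass than you do, depending on angle. Micelles can therefore hold much of the material yet contribute only a minor signal, merged into one peak with polydispersity 0.2. The zeta measurement uses scattered light too, so it also favours vesicles. Further extrusion and a little inserted PEG surfactant could easily explain the shifts from 170 to 150 nm and from −25 to −23 mV.

Your colleague is right: this result would show that membrane-derived particles are present, but would not establish coating. I would expect a mixture of modified vesicles and free micelles, perhaps with some enclosed. Before the uptake studies, compare it with an unextruded mixture and with vesicles given the same ten extra passes. Then separate the product by size exclusion or density gradient and measure prodrug and membrane protein in each fraction. Because prodrug can transfer into bilayers, use cryo-EM to look for enclosed cores as well.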